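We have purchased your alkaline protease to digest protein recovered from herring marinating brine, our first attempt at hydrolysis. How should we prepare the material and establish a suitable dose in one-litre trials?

Start by removing the acid, salt and fat, then compare doses of 0.5, 1 and 2 g of enzyme preparation per 100 g of protein. These are typical for liquid alkaline proteases, so check them and the conditions below against your product data sheet.

1. Keep the material chilled and skim or centrifuge off the oil. Wash precipitated protein twice with three volumes of cold water at pH 4.5 to 5, or diafilter it if soluble, aiming for under 1% salt.
2. Measure protein by Kjeldahl after washing and prepare 50 g per litre. Your doses are then 0.25, 0.5 and 1 g, plus an enzyme-free control to reveal the herring's own protease activity.
3. Warm to 55 °C with stirring and adjust to pH 8 before adding enzyme, because residual vinegar consumes alkali.
4. Hold the pH with 1 M NaOH, sampling at 0, 30, 60, 120 and 180 minutes.
5. Heat samples and the final digest at 90 °C for 15 minutes, then centrifuge.
6. Measure soluble protein and, by OPA assay, the increase in amino groups over time zero.

Choose the lowest dose that approaches the best yield. If all doses perform poorly, recheck pH and salt before adding more. Leftover brine solutes may hold the enzyme back even in a diluted digest, so check by washing or diafiltering a portion until conductivity is low and steady, remeasuring its protein and comparing at the same dose. For food use, test histamine, which survives heating, and shorten the digestion if bitterness develops.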